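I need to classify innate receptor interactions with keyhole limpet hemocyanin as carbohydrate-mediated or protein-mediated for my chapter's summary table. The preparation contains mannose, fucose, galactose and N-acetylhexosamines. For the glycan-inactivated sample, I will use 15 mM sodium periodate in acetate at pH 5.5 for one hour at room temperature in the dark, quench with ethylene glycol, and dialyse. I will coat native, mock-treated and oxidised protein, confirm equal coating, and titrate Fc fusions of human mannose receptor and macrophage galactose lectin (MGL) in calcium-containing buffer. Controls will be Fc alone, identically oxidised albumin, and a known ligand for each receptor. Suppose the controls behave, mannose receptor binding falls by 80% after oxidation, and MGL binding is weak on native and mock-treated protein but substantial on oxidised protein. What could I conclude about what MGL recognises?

An 80% fall in mannose receptor binding tells me that the periodate reached the glycans and damaged them. MGL, however, gained binding, and a protein site indifferent to oxidation should have bound about equally in all three preparations. Equal coating rules out there simply being more hemocyanin in the wells, and the mock sample clears the acetate and dialysis. The oxidation itself has made or uncovered something.

Could it be mere stickiness? Ethylene glycol consumes leftover periodate but leaves aldehydes on the cleaved sugars, and these can couple to lysines. Albumin is essentially unglycosylated, so it tests this poorly, although it argues against MGL liking oxidised protein in general. I take more comfort from Fc alone staying at background and the mannose receptor fusion losing signal, since indiscriminate coupling should capture both.

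Is the oxidised sample really without intact sugars, though? Periodate cleaves between neighbouring free hydroxyls. Terminal mannose, fucose and galactose have such pairs, but an N-acetylhexosamine substituted at position 3 or 4 has none and survives. My preparation contains N-acetylhexosamines, and one of that class, GalNAc, is MGL's preferred ligand. I could therefore be destroying outer sugars while sparing GalNAc beneath them. If some damaged caps then fell away during dialysis or coating, they would free the hydroxyls that MGL needs. Binding would rise just as described, and by scoring it as protein-mediated I would put a carbohydrate interaction in the wrong column.

MGL's known specificity makes this my favoured explanation, but I hold it with only moderate confidence. Composition does not give me linkages, I have no deliberate hydrolysis step to remove the caps, and an altered protein surface remains possible. I am much surer that binding created by the treatment cannot establish what MGL sees on native hemocyanin.

I will enter MGL as binding weakly to native protein, with an oxidation-induced gain of unresolved basis. Before calling that gain carbohydrate-mediated, I will test whether free GalNAc blocks it while equimolar mannose does not, and whether N-acetylgalactosaminidase treatment removes it.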